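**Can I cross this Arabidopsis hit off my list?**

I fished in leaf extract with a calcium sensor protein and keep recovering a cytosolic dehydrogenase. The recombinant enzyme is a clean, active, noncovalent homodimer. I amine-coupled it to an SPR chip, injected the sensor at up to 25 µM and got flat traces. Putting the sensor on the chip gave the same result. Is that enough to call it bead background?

**Best answer:** Not yet. Your sensor might catch free subunits in the extract through a face that the dimer buries in both orientations.

Couple the enzyme sparsely, with light activation, so most dimers attach through one subunit. Inject 10 mM glycine for 30–60 seconds, working from pH 3 toward pH 2 only as needed. Back in running buffer, **check that the immobilized signal has halved**, then inject the sensor again.

Keep the hit if binding is concentration dependent and specific, with none on an unrelated acid-treated protein. Cross it off if the halved surface stays negative. Without halving, the question remains open.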